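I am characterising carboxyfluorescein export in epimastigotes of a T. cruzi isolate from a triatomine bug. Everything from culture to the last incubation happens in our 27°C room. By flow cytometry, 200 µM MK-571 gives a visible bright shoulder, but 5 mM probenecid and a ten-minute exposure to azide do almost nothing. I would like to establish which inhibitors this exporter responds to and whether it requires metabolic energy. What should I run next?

Move loading and efflux to 37°C, leaving a matching set in your 27°C room. Your pattern fits an assay with little separation: MK-571 is effective enough to show at growth temperature, while weaker treatments barely register. Warming can bring those out severalfold, probably by speeding export from controls. That benefit is not established for every isolate, and the paired sets will test it in yours.

Raise probenecid to about 7.5 mM, add a 600 µM indomethacin condition and retain MK-571, all in RPMI. Extend azide pretreatment to a full hour at 40 mM. Those cells and their controls stay in PBS without glucose.

Give the cells half an hour with 5 µM carboxyfluorescein diacetate, put a portion on ice, and wash the remainder into prewarmed medium for another half hour. Transport inhibitors belong in both stages. Chill before reading.

For each temperature and medium, draw a gate containing the brightest 5% of control cells and subtract that percentage from the treated value. Use the iced portions to rule out altered loading, and test every warmed treatment for viability.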